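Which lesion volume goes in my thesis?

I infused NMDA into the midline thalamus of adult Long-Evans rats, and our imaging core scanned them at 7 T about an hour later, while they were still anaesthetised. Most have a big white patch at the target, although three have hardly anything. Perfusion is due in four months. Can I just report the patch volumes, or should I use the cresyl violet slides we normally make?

I would use a third measurement, from sections stained for NeuN.

Assuming those scans are T2-weighted, the white patch is oedema, caught at its peak extent. It tells you whether the infusion worked, since vehicle alone gives almost nothing. Your three faint cases are therefore probable failures. However, the patch is typically some five times bigger than the lasting lesion, and individual rats differ too widely for a conversion factor.

Cresyl violet errs the other way. It colours glia too, so tissue without neurons can look populated. Tracing at low power loses around half the volume, and a four-month survival is likely to make that worse.

Cut at 40 µm, block, and incubate in mouse anti-NeuN (1:2000, 18 hours, room temperature). Apply biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine. Pick a random first section and trace the whole neuron-free zone on every fourth one. Report summed area × 0.16 mm.

Reports from different groups are mixed, so process those three rats too and see whether histology agrees with the scans.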